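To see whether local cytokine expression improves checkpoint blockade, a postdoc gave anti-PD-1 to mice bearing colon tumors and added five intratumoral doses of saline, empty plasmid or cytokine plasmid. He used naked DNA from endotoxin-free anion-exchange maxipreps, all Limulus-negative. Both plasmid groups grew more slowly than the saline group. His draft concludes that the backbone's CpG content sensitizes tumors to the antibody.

That conclusion is premature. Kit-purified plasmid can carry bacterial stimulants that Limulus testing misses, and these could be acting as an adjuvant in both DNA groups. Triton X-114 extraction can remove most empty-vector activity without altering a single CpG.

I would ask him to treat both plasmids as follows, with endotoxin-free solutions:

1. Condition the detergent through three rounds in ten volumes of TE (pH 8.0), each lasting six hours at 4°C and a night at 37°C. Retain the lower layer.
2. Vortex 0.03 volumes into DNA at 0.8 mg/ml in TE containing 0.3 M sodium acetate (pH 5.2).
3. Allow 15 minutes on ice and ten at 37°C, then centrifuge at room temperature (400 × g, two minutes).
4. Extract the upper phase twice more, precipitate with 0.7 volumes of isopropanol, rinse with cold 70% ethanol, and dissolve in TE.

Support for this comes from one laboratory, so he should test one vector batch before and after extraction alongside saline, keeping antibody, dose and supercoiling constant. If sensitization disappears, contamination is the likelier explanation.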